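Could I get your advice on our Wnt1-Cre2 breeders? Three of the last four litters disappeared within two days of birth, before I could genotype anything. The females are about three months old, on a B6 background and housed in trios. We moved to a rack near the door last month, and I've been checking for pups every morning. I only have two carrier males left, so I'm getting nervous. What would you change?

I'd move them away from the door and stop opening the cages around birth. Disturbance is the likeliest cause, especially with young B6 mothers, and the transgene alone shouldn't kill whole litters when only half the pups inherit it.

Choose a quiet rack and provide a shelter, 8 to 10 g of nesting material and breeder chow. Change the cage a few days before delivery, then leave it closed until about day five, doing daily checks through the wall. I'd also give each pregnant female her own cage, since newborns often lose out to an older litter in trios.

To protect the line, rotate both males through fresh females now, ideally proven mothers. Set up a couple of CD1 matings a day or two ahead so you have fosters, and ask about sperm freezing while both males are fertile.

If another litter struggles, look for milk spots. Scattered pups with empty stomachs usually mean poor mothering, so foster them that day. Genotype any carcasses and check their palates, particularly if the cross includes a floxed allele, since deaths concentrated in carriers would suggest a genetic cause.

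Once you're back to experimental crosses, bring the Cre through the mother where possible, because Wnt1-Cre2 can recombine floxed alleles in the male germline.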